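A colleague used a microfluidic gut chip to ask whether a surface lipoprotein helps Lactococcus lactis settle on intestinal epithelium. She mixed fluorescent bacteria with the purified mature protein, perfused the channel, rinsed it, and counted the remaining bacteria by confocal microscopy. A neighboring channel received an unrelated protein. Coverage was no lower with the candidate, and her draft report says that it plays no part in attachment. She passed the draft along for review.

Signing this off could discard a real adhesin. If the added protein grips both lactococci and epithelium, it anchors new bacteria while displacing others. Such bridging can outweigh competition enough to multiply attachment tenfold, and the microscope counts bacteria held either way.

Before using more chips, she should stain bacteria and epithelial cells separately with the tagged protein and read them by flow cytometry, including antibody-only samples. If both stain, she should use a structure prediction to isolate the ligand-binding domain, trimming from the N-terminus until only the epithelial cells stain.

The repeat needs parallel channels for that fragment, the complete protein and the unrelated protein, all at the same flow rate. She can begin with 0.1–10 µg/ml for an hour and extend the range until the fragment saturates the cells. Dividing bacteria per cell by the control value gives R.

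An R below one for the fragment and above one for the complete protein would support both an attachment role and bridging. For now, the report should say "inconclusive."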